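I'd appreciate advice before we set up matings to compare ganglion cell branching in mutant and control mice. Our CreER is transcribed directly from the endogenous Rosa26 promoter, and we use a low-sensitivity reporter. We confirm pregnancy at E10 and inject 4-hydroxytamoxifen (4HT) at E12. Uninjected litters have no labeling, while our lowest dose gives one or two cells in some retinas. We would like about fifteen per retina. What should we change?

Raise the 4HT dose in steps. Blank retinas call for a different remedy when CreER depends on a Tet-responsive promoter, which can lose inducibility unless doxycycline starts in the first few embryonic days. Your CreER comes directly from the Rosa26 promoter, so that window does not apply and doxycycline would add nothing.

Keep confirming pregnancy at E10 and injecting at E12. Test several tolerated doses across litters, retain uninjected controls, and choose the dose giving the most retinas with separable arbors. Use it for both genotypes.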